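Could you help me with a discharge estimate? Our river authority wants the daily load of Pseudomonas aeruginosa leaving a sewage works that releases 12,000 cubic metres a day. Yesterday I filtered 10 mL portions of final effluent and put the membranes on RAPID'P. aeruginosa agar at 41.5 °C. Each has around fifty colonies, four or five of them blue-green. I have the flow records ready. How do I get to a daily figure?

Recount first, including brown and mixed shades. Most true effluent colonies are brown-tinged, and your purely blue-green ones are probably mostly other species.

Next, restreak every blue, green or brown colony straight onto the same agar, eight per plate, for 21 ± 3 hours at 41.5 °C. Expect about a quarter to fail. This confirms cheaply, because almost all P. aeruginosa regrow.

Divide the number regrowing in those colours by 10 mL, then multiply by your daily flow in millilitres. These expectations rest on little evidence, so verify a subset by MALDI-TOF.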